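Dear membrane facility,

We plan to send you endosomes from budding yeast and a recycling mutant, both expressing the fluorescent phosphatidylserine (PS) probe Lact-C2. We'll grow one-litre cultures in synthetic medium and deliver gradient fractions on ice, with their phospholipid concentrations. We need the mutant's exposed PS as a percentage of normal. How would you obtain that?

Dear colleagues,

Our fluorimeter returns one sum for everything in the cuvette. Naming such a sum after one ingredient overestimates it whenever others add to it. With dye-labelled virus-like particles, for example, a minority of accompanying cell vesicles can account for almost the entire signal.

For you, the addition would be fluorescence that persists without PS, which would pull the mutant's percentage towards normal. Isolated secretory vesicles show this for reasons still unknown. The amount depends on growth medium, and limited evidence puts it near two-thirds of wild type in synthetic medium, where a 30% drop could mean almost total loss. We can only suspect the same of endosomes.

To find out, please include endosomes from a cho1Δ strain, which lacks PS, expressing the same probe. Grow all three strains side by side in identical medium with 1 mM ethanolamine. We'll measure fluorescence per phospholipid and report 100 × (mutant − cho1Δ)/(wild type − cho1Δ) for each preparation. If the controls overlap, we can't give a percentage, and would try all three again in rich medium.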